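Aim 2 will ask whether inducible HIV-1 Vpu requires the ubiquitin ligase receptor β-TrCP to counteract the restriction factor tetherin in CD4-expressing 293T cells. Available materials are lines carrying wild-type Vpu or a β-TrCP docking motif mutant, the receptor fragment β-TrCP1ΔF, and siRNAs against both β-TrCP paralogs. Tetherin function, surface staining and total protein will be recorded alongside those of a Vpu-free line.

The primary contrast will be wild type versus mutant, after dividing each by the Vpu-free value under the same treatment. The three readouts will be analyzed separately, since degradation can stop while surface removal continues.

Inhibition by mutation and by fragment will count as one finding, motif dependence, because both disable the same site.

If verified knockdown erases the contrast, we will seek rescue with siRNA-resistant receptor. Otherwise we will report how much persists, without inferring independence. Antagonism outlasts siRNA in 293T cells, yet is reduced to approximately mutant level by double knockout in 293FT cells. Because laboratories diverge for reasons that remain unclear, our conclusion must come from our own lines.

Persistence will therefore trigger an attempt to delete both paralogs and re-express β-TrCP2. A contrast that survives deletion will support a ligase-independent function of the motif. We will declare the motif-dependent activity ligase-dependent in these cells if deletion lowers wild type to the mutant's level and re-expression reverses the fall.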